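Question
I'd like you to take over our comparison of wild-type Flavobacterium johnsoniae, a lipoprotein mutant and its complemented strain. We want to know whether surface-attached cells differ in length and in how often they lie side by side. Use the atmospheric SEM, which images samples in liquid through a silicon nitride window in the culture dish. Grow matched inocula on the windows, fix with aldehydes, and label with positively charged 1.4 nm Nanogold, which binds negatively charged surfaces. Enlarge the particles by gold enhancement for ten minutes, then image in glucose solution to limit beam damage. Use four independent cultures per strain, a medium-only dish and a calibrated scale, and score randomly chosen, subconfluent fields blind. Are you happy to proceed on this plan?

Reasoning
The point I most need to think through is the label, because a lipoprotein mutation could alter surface charge and therefore how much Nanogold binds. That would undermine a comparison of brightness. You are measuring length and arrangement, however, which require only a recognisable outline. Gram-negative envelopes carry many negatively charged components, so losing one lipoprotein is unlikely to make cells invisible, and markedly patchy outlines would be apparent in the images themselves.

Gold enhancement could enlarge those outlines or merge neighbours. I would expect it to add tens of nanometres, whereas I know these cells to be rods several micrometres long. With the same ten minutes for every strain, that is a small, shared offset, and two parallel rods should still be recognisable by their width and separate ends. Gold deposited on the window or on medium residues is unlikely to resemble such rods, and your medium-only dish will show what that background looks like.

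The microscope sees best close to the window, which would be a limitation for a thick biofilm. Here the attached, subconfluent cells are exactly the population of interest. They also remain in liquid, so there is no drying front to shrink them or sweep them into rafts. Fixation stops gliding before the positively charged label arrives, making label-induced clustering unlikely, and the glucose limits beam damage.

Finally, cells can lie side by side simply through crowding. Matched inocula and subconfluent fields limit that, and any large difference in attachment would be evident in the same images. Random selection and blind scoring prevent us from favouring striking clusters, four independent cultures provide real replication, and the complemented strain tests whether a difference belongs to the mutation.

I am fairly confident that none of these possibilities threatens the two measurements you want. Yes, I am happy to take it over and proceed on your plan unchanged.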